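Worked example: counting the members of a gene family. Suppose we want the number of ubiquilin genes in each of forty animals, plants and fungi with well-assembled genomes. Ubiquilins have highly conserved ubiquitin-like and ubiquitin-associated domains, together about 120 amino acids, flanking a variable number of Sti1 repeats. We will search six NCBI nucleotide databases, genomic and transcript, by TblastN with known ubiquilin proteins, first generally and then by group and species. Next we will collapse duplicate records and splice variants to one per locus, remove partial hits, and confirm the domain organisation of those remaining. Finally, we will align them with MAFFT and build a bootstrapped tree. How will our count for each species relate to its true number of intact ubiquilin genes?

TblastN compares a protein query with nucleotide sequences translated in all six frames. It therefore finds genes whether or not they have been annotated, and is unaffected by synonymous changes. Because it makes local alignments, one conserved domain is enough to reveal a locus, however much the Sti1 repeats vary.

Might our choice of queries leave distant ubiquilins undetected? For that to happen, a gene would have to diverge beyond recognition in both terminal domains, relative to every query used. Here those domains supply about 120 highly conserved residues, ample for detection across animals, plants and fungi. Searching again by group and species keeps weaker matches from being crowded out of the hit list, and transcript records help where introns split a domain. Any reasonable set of known ubiquilins should therefore recover the same loci.

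The remaining steps turn those hits into a gene count. Collapsing duplicate records and splice variants prevents counting a locus twice. Removing partial hits excludes fragments, with little risk of losing intact genes in well-assembled genomes. Checking domain organisation excludes other proteins that merely share a ubiquitin-like or ubiquitin-associated domain. The alignment and tree then show how the retained genes are related.

Our count should thus equal, or very closely match, the true number of intact ubiquilin genes in each species, and differences between species can be read as real gains and losses.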